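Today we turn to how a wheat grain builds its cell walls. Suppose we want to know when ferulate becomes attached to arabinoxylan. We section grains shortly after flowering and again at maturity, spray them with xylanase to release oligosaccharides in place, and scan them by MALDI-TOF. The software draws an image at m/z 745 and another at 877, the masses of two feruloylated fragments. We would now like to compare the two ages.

The young images may mostly show acetylation. Young arabinoxylan carries so many acetyl groups that it gives intense peaks at 743 and 875. Each has an isotope two daltons higher, about a tenth as strong, which an ordinary TOF cannot separate from the much fainter ferulate peak. So we digest with xylanase plus acetylxylan esterase, preferably at both ages. Alkali will not do, because it removes ferulate too. We believe the images only once 743 and 875 have disappeared and 745 and 877 are still there.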